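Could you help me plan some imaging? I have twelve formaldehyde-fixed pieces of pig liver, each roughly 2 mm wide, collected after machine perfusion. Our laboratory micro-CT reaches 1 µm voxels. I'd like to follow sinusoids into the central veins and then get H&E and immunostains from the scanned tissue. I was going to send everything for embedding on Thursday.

Embed just one for now. Wax can reveal cells, but success varies between labs and liver can show little contrast. Scan a narrow, unstained core for many hours with drift correction and phase retrieval, then check against its histology.

If sinusoids are untraceable, freeze-dry, since air gives stronger contrast. Use acetic acid, phosphate-buffered saline, ultrapure water and ethanol in that order, then snap-freeze, lyophilise and scan dry. Rehydrate and embed for your stains, verifying antibodies against conventional controls because evidence is sparse. Architecture largely persists, though only about 30% of the volume may remain.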